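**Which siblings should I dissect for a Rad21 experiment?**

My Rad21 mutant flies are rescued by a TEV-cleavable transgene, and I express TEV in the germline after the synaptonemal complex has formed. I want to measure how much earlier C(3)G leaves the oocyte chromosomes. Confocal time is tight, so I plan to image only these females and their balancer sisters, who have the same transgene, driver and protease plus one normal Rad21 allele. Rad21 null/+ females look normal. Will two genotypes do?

Use sisters with the same Rad21 genotype but no driver or no protease as your negative control, and count the induced balancer sisters as a partial-loss group.

Those balancer females load cleavable Rad21 onto their chromosomes alongside the normal protein, and TEV then cuts it in place. A null/+ female never suffers that loss, because everything she builds with stays intact. One unproven explanation for the damage is that each attachment needs several intact cohesins. Expect the balancer sisters to show about half the full shift, all of which you would subtract from your answer.

Here is how I would spend the confocal time.

1. Keep females with only cleavable Rad21 as the main experimental group.
2. Use a parent heterozygous for the TEV transgene, so that both Rad21 genotypes come with and without protease. These four groups matter most.
3. Add females expressing TEV with only wild-type Rad21 to test toxicity, and uninduced null/+ females to test dosage.
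4. Confirm that the complex assembles normally, and that the uninduced, toxicity and dosage controls agree. They should finish disassembly around stage 7.
5. Stage chambers by their size in equatorial sections. Record when C(3)G becomes nucleoplasmic with only dots on chromatin. Centromeric patches persist, so don't wait for those to go.
6. Score about 30 ovarioles per genotype, since shifts can be smaller than a stage. Test each induced group against its uninduced match by Mann-Whitney.
7. Repeat with a second cleavage position and with deGradFP. Early disassembly in heterozygotes need not mean that the fragments are poisonous, and seeing it again after degradation makes that unlikely.

This advice rests on one protein in one tissue, expressed from a tubulin promoter, and other labs have had mixed results. Your balancer sisters with and without TEV will show how far it applies to your stocks.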